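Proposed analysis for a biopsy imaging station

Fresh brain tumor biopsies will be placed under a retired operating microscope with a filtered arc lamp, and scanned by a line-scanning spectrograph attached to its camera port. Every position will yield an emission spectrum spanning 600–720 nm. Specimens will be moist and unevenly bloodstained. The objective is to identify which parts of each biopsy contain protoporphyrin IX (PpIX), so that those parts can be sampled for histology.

Spectra will be unmixed into a PpIX component with amplitude a, photoproduct components, and a background b₀ + b₁(λ − 660)/60. The slope b₁ will be free to take positive values as well as negative ones. Rising backgrounds occur on the Zeiss Pentero with Blue 400 despite falling autofluorescence, and our station uses the same kind of illumination. The precaution costs little, whereas prohibiting a rise would fit any such spectra poorly and probably bias weak PpIX downward.

No common concentration threshold will be applied, because bloodstained regions have much higher detection limits than clean ones. At each position we will instead calculate s²(AᵀA)⁻¹, using the local residual variance s² and the design matrix A. The resulting standard error of a, multiplied by the two-sided 99.99% t value, defines the half-width h.

The guide image will have opacity 1 − h/a where a > h and will otherwise be transparent. Because faint PpIX can fail this test, transparent regions will be recorded as "not detected" rather than PpIX-free. Samples designated PpIX-positive will be cut from the colored regions.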